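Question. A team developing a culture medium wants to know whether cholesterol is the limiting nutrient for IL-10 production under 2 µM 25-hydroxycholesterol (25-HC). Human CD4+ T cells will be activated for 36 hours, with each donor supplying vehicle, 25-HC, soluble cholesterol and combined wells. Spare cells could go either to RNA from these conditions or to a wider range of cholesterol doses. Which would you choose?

Model answer. Donor variation is large, but each donor serves as their own control. More troublesome is that a nutrient's importance is being judged by its ability to overcome an inhibitor. Something that switches the inhibition off will also pass that test, and can give an equally smooth dose response.

Extra cholesterol doses could therefore make the team more confident of a shortage without testing it, and the medium might be built around the wrong ingredient.

Choose the RNA. In these cultures, soluble cholesterol reverses the repression of SREBP-2 targets by 25-HC, although feedback would predict deeper repression. The mechanism is unknown. Measure LDLR, HMGCS1, FDFT1 and DHCR7 in all four conditions, normalising to a reference gene and then to the donor's vehicle. Call cholesterol probably limiting only if IL-10 returns while these genes remain repressed in the combined well. If they return together, leave open both resumed synthesis and neutralisation of 25-HC, and exclude no intermediate.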